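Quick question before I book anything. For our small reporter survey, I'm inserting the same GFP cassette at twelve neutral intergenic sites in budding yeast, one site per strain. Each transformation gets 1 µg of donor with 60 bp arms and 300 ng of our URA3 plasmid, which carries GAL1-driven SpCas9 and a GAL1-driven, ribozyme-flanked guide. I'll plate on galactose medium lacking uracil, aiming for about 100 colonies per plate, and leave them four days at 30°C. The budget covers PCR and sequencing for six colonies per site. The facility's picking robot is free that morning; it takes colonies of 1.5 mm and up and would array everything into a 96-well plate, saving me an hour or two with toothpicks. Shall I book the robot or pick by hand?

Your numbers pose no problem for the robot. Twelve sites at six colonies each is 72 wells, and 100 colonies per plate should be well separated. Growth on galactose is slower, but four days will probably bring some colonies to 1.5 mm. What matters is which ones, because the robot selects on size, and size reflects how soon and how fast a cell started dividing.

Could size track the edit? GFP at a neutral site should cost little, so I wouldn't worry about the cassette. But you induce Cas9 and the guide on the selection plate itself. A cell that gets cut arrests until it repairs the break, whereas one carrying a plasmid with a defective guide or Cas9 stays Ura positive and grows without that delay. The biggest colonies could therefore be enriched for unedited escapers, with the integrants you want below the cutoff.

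Your six tests per site should go to one size class if those escapers are common, so it is worth looking for an easy way to make them. Cas9 and the guide each have their own GAL1 promoter. That puts two copies of one sequence on a plasmid entering an organism very good at homologous recombination. Depending on the layout, a single exchange could remove an editing cassette and leave the cell Ura positive.

This shows only that escape is possible. Its importance had to be found out by experiment, and the limited evidence so far suggests that big colonies are usually the recombinants, with little editing, while correct clones are concentrated among the small ones. The rule is specific to this kind of plasmid, since with one GAL1 promoter size is no useful guide. Digesting plasmid recovered from a few big colonies would reveal the deletion if you wanted to see it.

Skip the robot and pick six small, well-separated colonies per site by hand, leaving the biggest however healthy they look. Give the plates a fifth day if the small ones are hard to lift. Some will still be unedited, but your 72 tests will be spent where the odds are best.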